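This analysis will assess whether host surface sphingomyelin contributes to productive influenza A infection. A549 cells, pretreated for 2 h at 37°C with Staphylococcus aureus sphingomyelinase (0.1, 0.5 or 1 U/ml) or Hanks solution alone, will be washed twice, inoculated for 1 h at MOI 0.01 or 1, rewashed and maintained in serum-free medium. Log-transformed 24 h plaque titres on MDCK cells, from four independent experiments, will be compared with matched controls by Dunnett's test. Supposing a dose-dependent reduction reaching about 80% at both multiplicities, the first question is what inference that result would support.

My first thought is that damaged cells make less virus, and both the enzyme and its ceramide product can stress cells. To explain an 80% fall, though, toxicity would have to disable most of the monolayer. This enzyme is poorly lytic for most nucleated cells, and A549 cells generally tolerate a brief exposure, so I would expect far less damage than that. Serum-free incubation is shared with the controls, although it could sensitise treated cells, which a 24 h viability reading would reveal.

What else fails to cancel against Hanks solution? Residual enzyme could attack the incoming viral envelope or affect the plaque assay. Two washes precede inoculation, however, and another wash and serial dilution precede titration. Some enzyme may stay bound, but I doubt it would rival two hours of direct treatment of the cells.

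The treated membranes also gain ceramide and redistribute cholesterol as they lose sphingomyelin. Those changes could carry part of the effect. They follow from hydrolysing the lipid under study, so they limit what I can say about mechanism while leaving the broader inference intact.

I would therefore take a significant, dose-dependent, roughly fivefold reduction at both multiplicities as support for intact host surface sphingomyelin contributing to efficient productive infection in A549 cells. It would not show an absolute requirement, identify the affected step, or separate a direct role for sphingomyelin from its role in membrane organisation. Entry is a plausible target, but 24 h titres alone cannot establish that.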